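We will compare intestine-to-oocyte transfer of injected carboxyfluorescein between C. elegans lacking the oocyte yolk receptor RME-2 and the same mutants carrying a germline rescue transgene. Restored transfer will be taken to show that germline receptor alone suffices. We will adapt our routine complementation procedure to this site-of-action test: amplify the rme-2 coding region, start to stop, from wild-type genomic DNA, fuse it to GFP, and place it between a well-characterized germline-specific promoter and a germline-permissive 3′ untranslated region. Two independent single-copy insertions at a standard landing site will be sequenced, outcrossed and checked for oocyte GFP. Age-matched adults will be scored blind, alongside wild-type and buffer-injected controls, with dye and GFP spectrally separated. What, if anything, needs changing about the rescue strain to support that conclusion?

If transfer comes back, you'll want to say that the receptor was working in the germline and was supplied nowhere else. Let's see what secures each half.

Could the GFP fusion be inactive, or the transgene silenced? Either would spoil rescue rather than fake it, and you're checking oocyte GFP. Sequencing, outcrossing and two insertions deal with construct errors and background mutations. Spectral separation and buffer injections keep GFP from being mistaken for dye. So I'd believe a positive result was caused by the transgene.

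What confines it to the germline, though? The promoter is well characterized, but that describes the promoter, not everything placed downstream. The 3′ untranslated region permits germline expression without necessarily forbidding it elsewhere. And the "coding region," amplified start to stop from genomic DNA, includes all the native introns. That's helpful in ordinary complementation, where you want normal expression. Here it carries along potential regulatory sequence from the very gene whose site of action you're testing, and worm introns can contain enhancers that act on a heterologous promoter.

I don't know that the rme-2 introns do this, and the receptor's familiar oocyte expression makes it less likely. But if there were a small somatic contribution, say in the intestine or gonadal sheath along the dye's route, those introns could restore it. Both insertions would share the problem, and bright oocytes wouldn't reveal it. Even looking for somatic GFP could miss a low but functional amount. You'd get the same rescue with a different explanation.

So I'd change the insert before making the lines. Use the rme-2 cDNA in place of the genomic fragment, with synthetic introns in the GFP to help preserve germline expression, and keep the rest of the design. Restored transfer in those lines would reasonably support the conclusion that germline receptor suffices.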